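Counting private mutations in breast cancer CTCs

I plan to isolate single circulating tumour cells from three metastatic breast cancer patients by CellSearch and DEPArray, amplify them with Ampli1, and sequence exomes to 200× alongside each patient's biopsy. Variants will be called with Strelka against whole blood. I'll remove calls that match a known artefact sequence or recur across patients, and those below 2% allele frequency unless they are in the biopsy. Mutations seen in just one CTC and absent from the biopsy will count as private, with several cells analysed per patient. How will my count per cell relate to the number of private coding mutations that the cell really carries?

The comparison assumes that technical errors appear in the references too, or can be filtered out. However, blood and biopsy DNA come from many genomes, whereas each CTC supplies about two copies of a locus, exposed to preservative and then heavily amplified by PCR. A damaged base or early copying error on one of four starting strands can reach roughly 25% of reads, far above the 2% cutoff. Sequencing to 200× simply confirms it.

The other filters remove recurrent artefacts. Random errors occur in one cell and are absent from the biopsy, which is exactly the definition of a private mutation. At a rough rate of one to ten detectable errors per million bases, 20 to 30 Mb of covered coding sequence yields tens to hundreds of false calls, possibly more at a 2% threshold. True private coding mutations probably number from a few to a few tens.

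Allelic dropout and Ampli1's uneven coverage lose real variants, perhaps by tens of percent, which cannot offset that excess. Dropout in other cells can also make shared mutations look private.

The count will therefore probably overestimate the truth severalfold to orders of magnitude, with most calls being artefacts. Single leukocytes from the same tubes, processed and called identically, would measure this background. Variants shared by independently amplified CTCs or confirmed by deep sequencing of biopsy or plasma are credible, but resequencing the same amplified product cannot validate a private call.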